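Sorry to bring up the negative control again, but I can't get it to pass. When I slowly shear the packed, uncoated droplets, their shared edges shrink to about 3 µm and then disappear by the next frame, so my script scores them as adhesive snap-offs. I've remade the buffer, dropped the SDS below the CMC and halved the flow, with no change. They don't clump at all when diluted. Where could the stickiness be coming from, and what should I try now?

There is probably no stickiness, and your script is scoring ordinary neighbour exchanges as snap-offs. The lack of clumping and the unchanged result below the CMC both point that way. In a dense, confined layer, even a nonadhesive contact can collapse abruptly while its flat part is still about as long as the water pockets at its ends are wide. The cause is uncertain, but the collapse is much faster than the imposed shear, so halving the flow need not change it.

Start with your existing movies, and measure those pockets. If they are roughly 3 µm wide, your edges fit this picture. Blur and segmentation can also make barely touching droplets appear to share a 3 µm edge, so compare the last length of disappearing edges with the first length of new ones. If both are near 3 µm and you never detect anything shorter, you may have a measurement floor. Then film a few events at five to ten times the frame rate, and separately with a higher NA objective. If the cutoff falls with faster imaging, you were missing the collapse between frames, so look for the length at which shrinking suddenly speeds up. If it falls with better optics, it was resolution.

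Set the snap-off threshold above this control's distribution, say at its 99th percentile, and validate it on a separate control run and a known adhesive sample at identical settings. Match the packing fraction too, since it sets the pocket width. Also require droplets to stretch towards each other before parting.

If doubt remains, let two droplets touch and separate in a dilute region. If they stay round as they part, your control has passed and you can leave the buffer alone.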